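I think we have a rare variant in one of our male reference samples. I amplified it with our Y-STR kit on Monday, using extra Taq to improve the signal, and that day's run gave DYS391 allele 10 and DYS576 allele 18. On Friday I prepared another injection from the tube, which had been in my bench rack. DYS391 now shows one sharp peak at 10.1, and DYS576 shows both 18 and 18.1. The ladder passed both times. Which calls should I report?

Report Monday's 10 and 18, assuming that run met your usual criteria. An inherited variant would have been there from the start. Most likely, Taq kept working in the rack and gave your A-tailed fragments a second untemplated base. DYS576 is partway through that change, while DYS391 looks sharp because it has finished. Another injection with new formamide and heat will not shorten the strands.

Here is how I would settle it.

1. Reamplify at the kit's specified enzyme level, since extra Taq speeds the addition. Keep the final extension just long enough to clear the minus-A peaks.
2. Inject some product immediately, and divide the remainder at once. Give one half EDTA to about 3 mM and leave the other alone.
3. Rerun both after four days in the rack. For each locus, divide the height of the longer peak by the summed heights of the true and longer peaks. Growth only without EDTA implicates the polymerase. Rates vary and are poorly documented across kits, so include your extra-Taq recipe too.

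From now on, quench or freeze anything you might reinject as soon as it comes off the block. The refrigerator only delays the shift.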